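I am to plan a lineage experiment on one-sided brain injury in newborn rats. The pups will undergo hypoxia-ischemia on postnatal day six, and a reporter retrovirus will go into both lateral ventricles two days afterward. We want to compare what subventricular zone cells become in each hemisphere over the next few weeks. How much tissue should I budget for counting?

The injured hemisphere will give me fewer labeled cells. This virus marks only dividing cells, so if injury depletes the dividing progenitors, as is likely, it will find fewer targets. I need a few pups at 48 hours after injection and a few at the endpoint to get R, the injured count divided by the contralateral count. Percentages alone would hide the smaller total, so each fate also gets a count per matched section. My first attempt at closing the gap will be to sample about 1/R times as much injured tissue, using endpoint R.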